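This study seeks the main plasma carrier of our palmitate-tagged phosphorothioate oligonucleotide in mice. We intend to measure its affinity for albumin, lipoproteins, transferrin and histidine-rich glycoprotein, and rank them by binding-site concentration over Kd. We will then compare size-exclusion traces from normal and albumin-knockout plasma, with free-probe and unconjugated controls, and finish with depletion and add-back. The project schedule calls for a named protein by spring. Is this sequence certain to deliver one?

The sequence is appropriate, but it does not guarantee a single name. We will interpret each stage as follows.

The ranking will provide only a rough shortlist at trace concentrations. For example, such a conjugate binds isolated human lipoproteins tightly yet gives little lipoprotein-sized signal in normal plasma, possibly through competition or dissociation on the column.

The knockout comparison may well show no shift, since these conjugates can remain mainly at 60–80 kDa without albumin. Once we have confirmed that albumin is absent and that the peak is distinct from free probe, persistence will mean that other carriers can produce it. It will neither identify them nor exclude albumin in normal mice. Knockout plasma also has about twice as much of nearly every other protein, so we will recalculate the ranking accordingly and test acute depletion separately.

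Identification will rest on selectively removing a candidate, seeing the signal move, and reversing that change by restoring it. We will name a protein that passes this test. Otherwise, the spring report will state "60–80 kDa complex."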